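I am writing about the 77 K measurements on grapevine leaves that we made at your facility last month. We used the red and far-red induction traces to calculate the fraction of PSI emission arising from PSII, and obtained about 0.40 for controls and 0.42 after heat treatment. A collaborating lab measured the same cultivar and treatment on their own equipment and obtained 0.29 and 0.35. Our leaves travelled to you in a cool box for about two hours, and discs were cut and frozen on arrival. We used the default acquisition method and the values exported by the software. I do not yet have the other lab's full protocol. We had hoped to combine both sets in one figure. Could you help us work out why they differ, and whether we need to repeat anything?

My best bet is a difference in optics or calculation, so I wouldn't repeat anything yet. These are the causes I'd consider, likeliest first.

The far-red channel includes some direct PSII fluorescence, which inflates the estimate by an amount that depends on wavelength and bandwidth. In frozen leaves its share tends to be lowest near 750 nm and rises beyond that, because the PSII tail outlasts the PSI band. Check the wavelength in your acquisition file, since a longer setting or a long-pass filter could explain your higher values. Excitation colour and leaf side matter too, because they change the depth sampled. Ask the other lab for those details, their formula, their sample handling and a few raw traces.

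The calculations may also differ. The fraction is considerably larger at Fm than at Fo, and background subtraction shifts it too. The quickest test is to process both sets of raw traces identically, bypassing the exported values. Far-red Fv/Fm divided by red Fv/Fm gives the apparent fraction at Fm. If the gap closes, reanalysis is all you need.

Finally, two hours in a cool, dark box can alter energy distribution between the photosystems and allow some recovery from heating. That could explain your smaller treatment effect, 0.02 against 0.06, but check the confidence intervals first, as those increases may not really differ.

For the figure, I'd show each lab in its own panel with its own controls, without pooling. If the heat effects still disagree and your conclusion depends on them, do one small repeat. Take paired discs from about six plants per treatment, freeze them on site after identical dark adaptation, and send them to both labs in dry shippers, protected from light. The best wavelength may differ in grapevine, so first measure Fv/Fm from 730 to 780 nm on spare discs and have both labs detect at its minimum. Any remaining gap then points to the instruments.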